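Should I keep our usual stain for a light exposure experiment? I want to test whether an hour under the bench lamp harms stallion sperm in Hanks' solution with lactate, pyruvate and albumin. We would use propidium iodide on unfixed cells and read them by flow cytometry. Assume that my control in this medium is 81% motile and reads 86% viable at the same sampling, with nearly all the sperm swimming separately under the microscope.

On those assumptions, keep it. There is a real problem with very motile stallion sperm in that medium, where live staining yields viability around 20–30 percentage points lower than motility. The leading explanation is that living sperm form clumps that the analysis throws away. When a control shows that deficit, you switch to a fixable dye, fix the sample and break it up with Triton X and Accumax.

Your description already covers the two observations that decide the matter. Viability sits slightly above motility, as it should when all the swimmers are counted along with some living but stationary cells. The sperm are also moving individually, so there is no sizeable clumped population to lose. Whatever produces the undercount elsewhere, your control isn't showing it.

Divide each sample between lamp and shade, hold both at the same temperature, and use identical staining times and gates. Run the experiment with your usual propidium iodide assay and report the dye-negative percentage as viability.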